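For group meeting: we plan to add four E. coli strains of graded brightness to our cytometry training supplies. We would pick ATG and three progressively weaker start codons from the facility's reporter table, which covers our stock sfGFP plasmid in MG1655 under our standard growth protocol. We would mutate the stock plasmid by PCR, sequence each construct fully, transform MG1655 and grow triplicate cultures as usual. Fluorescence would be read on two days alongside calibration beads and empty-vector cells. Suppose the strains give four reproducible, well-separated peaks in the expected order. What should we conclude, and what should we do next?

Four separated peaks in the predicted order would most simply mean that the start codons set different rates of sfGFP translation, as the table says they should. Could we get that picture for another reason? A stray PCR mutation in the promoter, fluorophore or replication origin could change brightness, but we will have sequenced each construct fully. Instrument drift could move peaks, but the beads would reveal it. An odd culture or an unusual day would hardly reproduce the same ladder across triplicates and two sessions.

What about the dimmest strain, which might be showing only autofluorescence? Our empty-vector cells let us see that directly. Clumping or plasmid loss would tend to produce shoulders, tails or a dark subpopulation within a strain, and neither is a likely source of four clean peaks in an order chosen beforehand. We might also worry that codon strength depends on the surrounding sequence and host, except that the table covers this very plasmid, in MG1655, under our own growth protocol.

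We cannot exclude some contribution from expression burden altering cell size or plasmid copy number. That would matter if we wanted to report exact translation initiation rates, because fluorescence per cell combines all of these. For teaching, though, we need strains that reliably land in different places on the cytometer, and that is the property we would have measured. Very different growth conditions could shift the peaks, but the training cultures will be grown in the usual way.

So we can conclude with good confidence that we have four strains of reproducibly graded brightness under our standard conditions, consistent with the facility's table. Further experiments would not change how we use them. We should freeze the verified strains as glycerol stocks and add them to the training supplies.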